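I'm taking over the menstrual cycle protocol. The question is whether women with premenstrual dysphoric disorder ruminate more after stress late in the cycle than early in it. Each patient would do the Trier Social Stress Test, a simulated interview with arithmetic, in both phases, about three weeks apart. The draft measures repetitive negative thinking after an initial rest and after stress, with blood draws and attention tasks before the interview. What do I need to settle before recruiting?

One of each woman's two phases will also be her second time before the panel. In healthy young high ruminators, a repeat at around six weeks brings reliable rumination increases down from some 40% to almost none, judged against a rest taken before control tasks and real or sham brain stimulation. I can't assume those numbers for patients at three weeks. If the pattern carries over, though, a fixed order would disguise repetition as a cycle effect. Counterbalancing would spread the loss across phases without restoring the response.

Pulse and distress won't tell me, since both still rise on retesting in those healthy volunteers. I need a pilot covering both visits, with phase order balanced.

First, I'll make the opening and post-stress rests seven minutes each, with a rating after both. I'll add a rating immediately before the interview. If rumination sinks during the attention tasks, a real rebound could look flat against the opening score, and a low final score could be mistaken for relief.

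Next, I'll calculate each woman's reliable change index from each baseline: (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation and r is the scale's reliability. The denominator stays the same across visits.

Then I'll plot raw scores and count values above 1.96, below −1.96 and in between, by visit and by high or low habitual rumination. Noise alone puts about 2.5% at either end.

If scores climb only from the pre-interview rating, I'll report both comparisons without calling it failure, mentioning that this rating followed no rest. If both visits climb similarly, I'll keep the design and model order. If only the return visit has no average rise and chance-level increases from both baselines, I'll randomise each woman to a single phase and redo the power calculation.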